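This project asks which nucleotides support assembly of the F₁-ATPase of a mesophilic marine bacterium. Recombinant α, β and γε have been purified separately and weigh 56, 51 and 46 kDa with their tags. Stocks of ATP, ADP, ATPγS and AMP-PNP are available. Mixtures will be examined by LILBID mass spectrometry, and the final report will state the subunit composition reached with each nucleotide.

F₁ spectra form a ladder spaced by whole αβ pairs, and a nucleotide that supports the lower rungs may not support the highest. AMP-PNP in particular can end at two pairs where ADP and ATPγS allow three. We will therefore neither let one analogue represent the others nor score dimers as successful assembly.

Each nucleotide will be tested at 2 mM, beside a nucleotide-free blank, using 3:3:1 α:β:γε and 2 mM MgCl₂ for one hour at 4 °C. Spectra will be acquired gently, with nucleotide and magnesium retained in the ammonium acetate.

The primary outcome will be the largest n per condition in M(n) = 46 + 107n, corresponding to 153, 260 or 367 kDa. We will search charges one to five and allow for ε loss. Absence of 367 kDa will be interpreted only when the ATP sample shows it under the same settings, and will be followed up by gel filtration and δ binding. We will report it as "no stable ring detected". Function will be assessed separately against cell-assembled enzyme.

Because findings differ between laboratories, the expected AMP-PNP shortfall is a prediction that the analyst must verify here.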